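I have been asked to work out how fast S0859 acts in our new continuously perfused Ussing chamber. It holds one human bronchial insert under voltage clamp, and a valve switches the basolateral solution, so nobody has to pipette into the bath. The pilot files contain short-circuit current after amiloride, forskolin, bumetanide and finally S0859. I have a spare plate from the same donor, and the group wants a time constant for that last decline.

Faster solution exchange won't give me a pure decay. In bronchial cultures, S0859 briefly raises current first. That small rise survives CFTR block and is inhibited by CaCCinh-A01, which points to calcium-activated chloride channels. Fitting from the valve switch would turn it into a false lag and distort τ.

The evidence comes from few donors, so I need my own control. I'll perfuse spare inserts with amiloride, CFTRinh-172, forskolin and bumetanide, then switch to S0859 or vehicle. If those match, I can fit normally. Otherwise, I have three choices.

I can start fitting after the control's rise ends. I can suppress it with apical CaCCinh-A01, provided I confirm that the rise disappears and the forskolin current survives. Or I can subtract the baseline-corrected control as an approximation, but only if it returns to baseline. Some preparations lose current to S0859 even without CFTR, and I would be subtracting real inhibition.

Then I'll fit I(t) = I∞ + A·exp(−t/τ) and check that this apparent τ holds with a later start. If the rise hides most of the decline, I'll report only plateau inhibition.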